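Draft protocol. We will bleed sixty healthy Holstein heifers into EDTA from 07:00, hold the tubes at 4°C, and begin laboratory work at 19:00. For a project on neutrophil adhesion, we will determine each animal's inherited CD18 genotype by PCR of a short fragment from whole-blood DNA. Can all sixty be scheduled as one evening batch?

Comments. PCR inhibition by heparin is the familiar worry, but these tubes contain EDTA.

Living material will, however, wait twelve hours, and cells continue to change in the cold. That distorts a result whenever the measurement distinguishes their original state from a later one. It would spoil a viability assay here, since a third or more of bovine neutrophils become apoptotic in that time, and such work needs isolation within three hours.

Your measurement is an inherited genotype. A dying neutrophil carries the same alleles as a living one, and the blood will supply ample template for a short PCR product. Apoptosis can proceed without changing any call, so one batch is fine.

1. Label, mix and refrigerate each tube as planned.
2. Extract all sixty samples that evening.
3. Run the PCR with your usual known-genotype and no-template controls.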